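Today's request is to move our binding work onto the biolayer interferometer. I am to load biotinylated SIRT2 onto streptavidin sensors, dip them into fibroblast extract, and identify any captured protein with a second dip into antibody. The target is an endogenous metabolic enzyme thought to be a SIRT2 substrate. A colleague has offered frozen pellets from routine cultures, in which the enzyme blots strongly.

A sensor depends on the same recognition as a bead. If SIRT2 binds mainly through an acylated lysine, the concentration that matters is that of the acylated enzyme, and the blot says nothing about it. The fibroblasts may have deacylated most of it before they were frozen. I could then mistake a flat trace for a lack of interaction, and spiking the thawed extract with inhibitor would bring nothing back.

I'll ask for growing cells instead. One set gets 24 hours in 10 mM nicotinamide before collection, while a matched set gets vehicle. I'll run both at equal total protein, leave NAD⁺ out of the buffer and subtract reference sensors lacking SIRT2. I also need to measure the target in each extract, so that a change in abundance doesn't pass for better binding.

I am extrapolating from sparse pull-down evidence, so spare dishes will go toward checking survival and target acylation. A larger specific response after treatment would fit a substrate relationship, although only measuring deacylation directly could establish one.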